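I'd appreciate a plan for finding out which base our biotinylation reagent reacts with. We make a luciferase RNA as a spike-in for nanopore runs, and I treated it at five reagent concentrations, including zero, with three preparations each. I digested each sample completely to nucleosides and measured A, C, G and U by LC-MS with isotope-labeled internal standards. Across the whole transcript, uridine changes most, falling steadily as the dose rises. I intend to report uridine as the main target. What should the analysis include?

Uridine is the reasonable reading, and you can go ahead with a comparison of the four totals.

An apparent uridine preference deserves suspicion when it comes from pooled base-calling errors in R9.4.1/Guppy direct RNA reads. There, a modification on cytidine can show up mainly as extra mistakes at U, and positions must be compared individually with controls. You measured free nucleosides after complete digestion. They have no sequence neighbors and no base-caller assigns their identity, so that source of confusion is absent.

1. Confirm each nucleoside by retention time and mass transition, and check that its signal lies within the calibrated range.
2. Divide each peak area by that of its labeled standard, and convert the ratio to an amount with your calibration curve.
3. Normalize these amounts to the quantity of RNA digested, so that losses during cleanup are not counted as reaction. Check that the zero-dose proportions agree with the transcript's known composition, including any poly(A) tail.
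4. For each nucleoside, calculate fraction lost = 1 − (normalized treated amount / mean normalized zero-dose amount).
5. Plot all four fractions against concentration, with uncertainty estimated from the independent preparations. The uridine loss should clearly exceed both the replicate scatter and the losses of the other three.
6. Look for a product with the mass expected for the uridine adduct. It should be absent at zero dose, grow as uridine falls, and fragment consistently with that assignment. Search for the corresponding products of the other nucleosides as well, since a minor reaction is easier to see as a new peak than as a small loss.

If these checks agree, report uridine as the main target under your reaction conditions. Quantifying the adduct itself requires its own calibration, because it may ionize differently from uridine. Your result will describe the average extent of labeling, as digestion removes information about where the labels sat.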